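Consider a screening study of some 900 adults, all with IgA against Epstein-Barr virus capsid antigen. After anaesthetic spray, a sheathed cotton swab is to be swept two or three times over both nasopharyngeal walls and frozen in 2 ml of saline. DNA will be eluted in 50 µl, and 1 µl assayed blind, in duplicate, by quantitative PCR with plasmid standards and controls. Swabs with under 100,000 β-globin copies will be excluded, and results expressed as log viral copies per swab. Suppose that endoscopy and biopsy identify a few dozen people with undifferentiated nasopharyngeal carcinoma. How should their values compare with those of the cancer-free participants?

Let's start with what lands on the swab. Undifferentiated nasopharyngeal carcinoma is almost always Epstein-Barr virus positive, with multiple viral genomes in each tumour cell, and it grows at the surface we are sweeping. If we collect ten thousand tumour cells with a few tens of genomes apiece, we already have hundreds of thousands of copies. In a healthy carrier, we pick up mostly uninfected epithelium, rare infected B cells and some shed virus.

Could that background close the gap? Everyone here is IgA positive, which can reflect mucosal reactivation, so we should expect detectable DNA in many, perhaps most, cancer-free people. But their typical shedding would have to rival a directly sampled mass of infected cells. That may happen in a few, but is unlikely across the group, particularly as the sheath limits pickup on the way in and out.

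Could we miss the tumour? A small lesion deep in the pharyngeal recess or beneath intact mucosa could give a low value, and β-globin only tells us that we collected human cells. Still, sweeping both walls should reach most tumours. Our cutoff corresponds to about 50,000 cells, which removes poor swabs, and the remaining differences in yield should be smaller than the tumour signal. Assaying a fiftieth of the eluate mainly limits detection at the low end, around a few hundred copies per swab.

So we should expect markedly higher values in the carcinoma group, with nearly all cases positive. As a rough estimate, their median should be two to four logs above that of the cancer-free participants. Some high shedders and poorly sampled tumours will overlap, so a quantitative threshold should separate the groups much better than simply scoring viral DNA as present or absent.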